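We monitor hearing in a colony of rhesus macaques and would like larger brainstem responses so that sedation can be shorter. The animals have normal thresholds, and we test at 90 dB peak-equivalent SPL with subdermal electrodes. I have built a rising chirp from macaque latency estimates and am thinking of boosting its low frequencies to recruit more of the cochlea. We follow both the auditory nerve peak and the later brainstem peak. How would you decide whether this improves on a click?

Keep a flat-spectrum chirp as your leading candidate. In humans at this level, chirps realign the cochlea but also reduce basal output. Loud low frequencies probably excite the base at a different moment from its own frequencies. Boosting them increases the reduction without raising the percentage gain at the apex, so even the later peak benefits less. The nerve peak, which depends more on the base, may not benefit at all.

This evidence is thin and may not transfer to macaques, so run a pilot.

1. Give each chirp a click with identical magnitude spectrum and energy.
2. Record all four stimuli in quiet and in spectrally matched highpass noise. Use cutoffs of 0.5, 1, 2, 4 and 8 kHz, extending upward for macaque hearing. Actual chirp recordings are essential, since shifting click responses assumes that nothing shrinks.
3. Subtract successive conditions, align each band's click and chirp, and integrate absolute amplitude in windows fitted to your animals' peaks.
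4. Compute 100 × (chirp − click)/click, bootstrapping over animals. Check whether negative basal values explain any disappointing broadband gain.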